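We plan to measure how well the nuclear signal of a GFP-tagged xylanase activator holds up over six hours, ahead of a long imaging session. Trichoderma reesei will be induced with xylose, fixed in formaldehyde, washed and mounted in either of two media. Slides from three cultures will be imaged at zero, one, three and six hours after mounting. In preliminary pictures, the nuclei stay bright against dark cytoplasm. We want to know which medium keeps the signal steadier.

The essential step is to compare each slide with its own starting brightness under identical microscope settings. This keeps differences in induction between cultures from being mistaken for an effect of the medium.

In living hyphae, steady nuclear GFP would need further support before it could be read as steady activator. Cells can degrade the factor while sparing its GFP, which seems to remain in the nuclei of this fungus, and a time-matched Western blot is then needed to distinguish intact fusion from free tag. Our samples are fixed before the clock starts. Cellular synthesis and turnover have stopped, and the quantity of interest is fluorescence itself. Ordinary image measurement answers the question, so we will proceed without a blot.

1. We will divide each fixed culture between the two media and store all slides in the dark at the same temperature.
2. We will set laser power, gain and stack spacing once, leaving the brightest nuclei below saturation. A fluorescent reference slide will track instrument drift.
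3. At each time, we will image fresh fields at a similar depth, so that earlier exposures do not bleach the nuclei being measured.
4. We will outline nuclei using a DNA counterstain, measure their mean green intensity and subtract the background of an untagged strain mounted in the same medium.
5. We will average the nuclei on each slide and calculate retention as the corrected intensity at time t divided by the corrected intensity at time zero.
6. We will compare six-hour retention between the media as paired differences, treating the culture as the replicate and showing all three pairs.

We will choose the medium with higher retention, provided that its starting signal is comfortably above background. If the two cannot be distinguished, we will use the more convenient one. The result will be reported as retention of nuclear fluorescence in fixed specimens.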